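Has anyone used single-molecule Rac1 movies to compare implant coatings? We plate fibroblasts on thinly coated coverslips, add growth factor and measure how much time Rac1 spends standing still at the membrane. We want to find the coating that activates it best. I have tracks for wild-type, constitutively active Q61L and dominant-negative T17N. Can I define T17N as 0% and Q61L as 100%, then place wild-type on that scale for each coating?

**Best answer:** A membrane protein stands still when it binds any slow partner, and that includes its upstream activator. T17N holds on to exchange factors, so your 0% could land above your 100%.

KRAS shows how. Following EGF, its activator SOS1 can be trapped about twice as much as its effector BRAF. That is probably why dominant-negative S17N can outrank both oncogenic and normal KRAS. The evidence is mixed between labs even for KRAS, so check Rac1 yourself.

Start by tracking its likely exchange factors and effectors on each coating, with identical stimulation and timing. For every free or bound state, multiply the share of time Rac1 spends there by that state's trapped fraction, then add the products for a rough prediction. Take serum-starved wild-type as the low reference, and rank the coatings for activation by GTP pull-down.

If T17N is heavily trapped despite low loading, image it with the suspected exchange factor, comparing area-normalized pair distances against an inert membrane protein. Deplete that factor before concluding that it is responsible.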